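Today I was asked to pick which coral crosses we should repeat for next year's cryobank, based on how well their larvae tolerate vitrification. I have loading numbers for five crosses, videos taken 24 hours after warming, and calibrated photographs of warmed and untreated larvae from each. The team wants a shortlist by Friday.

My ranking needs each swimmer to be one larva. Yet vitrified larvae can apparently break into convincing miniatures, so a fragile cross could come first. The evidence is slight, but my photographs let me check.

I will count only normally shaped forward swimmers, then size about 100 per group using V = (4/3)πb²c, with b and c the long and short semi-axes. Each cross gets compared with its own untreated larvae. Wherever median volume drops sharply, swimmers divided by larvae loaded only caps survival, and I will not shortlist on that figure alone.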